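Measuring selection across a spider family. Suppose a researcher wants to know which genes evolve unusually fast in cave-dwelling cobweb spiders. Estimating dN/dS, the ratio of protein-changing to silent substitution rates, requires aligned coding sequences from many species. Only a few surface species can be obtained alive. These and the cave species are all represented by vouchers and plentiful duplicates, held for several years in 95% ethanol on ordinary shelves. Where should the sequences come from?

The usual first move is to sequence only living species, which here would omit the cave lineages. Yet good RNA extracts from cobweb spiders shelved this way yield thousands of shared single-copy genes. A sensible first try is whole-body TRIzol extraction, electrophoretic screening and sequencing of amplified cDNA. This destroys each animal, and some may give nothing usable. Begin with a few duplicates of different storage ages and a fresh spider of the same species, comparing complete conserved (BUSCO) genes and ortholog counts at matched depth. If the duplicates approach the control, proceed to the cave species.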